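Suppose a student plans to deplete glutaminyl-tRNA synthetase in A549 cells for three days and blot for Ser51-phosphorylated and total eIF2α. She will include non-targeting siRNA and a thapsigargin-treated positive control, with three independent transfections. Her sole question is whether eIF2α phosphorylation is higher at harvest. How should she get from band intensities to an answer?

Begin with what produces a band. Let a lane contain an amount T of eIF2α, of which a fraction f is phosphorylated. Within the linear range, and after background subtraction, the phospho-antibody gives a signal P = a × f × T, and the total antibody gives Q = b × T. The constants a and b depend on the antibodies and detection settings.

Dividing gives R = P/Q = (a/b) × f, which removes the amount loaded. Dividing again by the control ratio from the same blot removes the constants:

R(knockdown)/R(control) = f(knockdown)/f(control).

This is the fold change in the phosphorylated fraction.

Trouble arises when that number is carried further, into a claim about translation. U2OS cells depleted of this enzyme for three days lose about 70% of their protein synthesis with no rise in eIF2α phosphorylation, and the same is conceivable in A549 cells. Calling a phenotype independent of translation would require pulse labeling, followed, if synthesis fell, by a control such as inhibition of matching depth and duration.

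Her question, however, concerns f itself. Synthesis rate appears nowhere in the derivation or in her intended conclusion, so the ordinary procedure is enough.

1. Lyse the cells cold with phosphatase inhibitors to preserve f, and confirm depletion of the synthetase.
2. Use a lysate dilution series to choose a loading at which both signals are linear.
3. Run each knockdown beside its controls, subtract local background and calculate R for every lane.
4. Check that thapsigargin raises R, showing that the assay can detect an increase.
5. Calculate the fold change for each transfection, and report the estimate and its uncertainty alongside both sets of bands.

She should run the blots as planned and report from them whether eIF2α phosphorylation is elevated on day three.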